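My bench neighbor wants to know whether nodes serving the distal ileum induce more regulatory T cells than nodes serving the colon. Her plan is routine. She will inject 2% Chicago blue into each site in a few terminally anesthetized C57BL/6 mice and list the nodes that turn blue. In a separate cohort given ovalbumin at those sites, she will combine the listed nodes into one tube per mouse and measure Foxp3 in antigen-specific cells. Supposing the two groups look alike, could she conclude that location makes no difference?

She could not, because her map would blur the groups before any cells were stained. Subserosal Chicago blue spreads along mouse intestine, lymphatics and nodes too broadly to tie a node to a segment, and Evans blue does likewise. Each segment drains to just one or two nodes, and those are the ones that respond to antigen placed there. Adding their neighbors to the tube dilutes that response.

The essential change is to map with AMI black Chinese calligraphy ink, starting with it as supplied. It remains near the needle site and enters the draining node within seconds. She should order that exact product, since Pelikan India ink stays local without visibly draining. The support is a visual comparison of a single product of each kind, but choosing the one that drains works whatever causes the difference.

For the non-recovery mapping, she should give isoflurane, with subcutaneous buprenorphine at 0.1 mg/kg and carprofen at 5 mg/kg. After shaving and sterilizing the belly, she opens no more than 3 cm of midline and spreads the gut and nodes on a moist cloth, rewetting them every 2–5 minutes. At 6× magnification she holds the segment gently, advances a 29G needle horizontally with its bevel upward, and delivers 10 µl under the serosa. A little pocket shows that she has stayed out of the lumen, and without one she repeats the injection. She then follows the lymphatics, photographs at 1 minute and records where each black node lies.

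The ink's toxicity and persistence are unknown, so it belongs only in the mapping animals. In the ovalbumin cohort she can find the same nodes by position.

My recommendation is to replace Chicago blue with the AMI ink, then measure Foxp3 in each mapped ileal and colonic node in its own tube.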